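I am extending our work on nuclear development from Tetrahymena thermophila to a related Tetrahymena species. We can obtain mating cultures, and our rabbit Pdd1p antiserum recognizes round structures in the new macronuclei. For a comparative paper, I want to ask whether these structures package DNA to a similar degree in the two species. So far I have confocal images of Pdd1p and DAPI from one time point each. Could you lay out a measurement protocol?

Build the comparison around an anti-DNA antibody. In T. thermophila, the bodies give little DAPI fluorescence but intense antibody staining, and germline-limited DNA gathers in them. They probably concentrate DNA despite appearing depleted. The cause remains unknown, so any alternative dye needs validation against the antibody. Whether your second species behaves similarly must be tested.

1. Match developmental stages. Start at 12–14 hours after mixing for T. thermophila, whose bodies largely vanish by 15–18 hours. Run a short time course in both species and select cells with discrete foci.
2. Combine your antiserum with a mouse antibody that binds double-stranded DNA independently of sequence. Retain DAPI for orientation and comparison.
3. Vary permeabilization and antibody dilution in each species until the contrast between bodies and nucleoplasm stops changing. Ring-shaped staining may indicate incomplete penetration.
4. Define bodies in single confocal sections using only Pdd1p. Fill holes in nuclear masks made from DAPI, or thresholding may remove the very structures you want.
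5. Compute R = (mean body intensity − background) / (mean nucleoplasm intensity − background) for both DNA labels over the same regions. In T. thermophila, anticipate values above 1 with the antibody and below 1 with DAPI.
6. Verify in each species that the antibody signal is destroyed by DNase and survives RNase. Leave out the anti-DNA antibody on one slide to reveal bleed-through or cross-reaction from the Pdd1p stain.
7. Perform fluorescence in situ hybridization (FISH) for a repeated eliminated element from each species, where one is known, and immunostain Pdd1p afterward. Overlap establishes that element's presence, but does not measure total DNA or demonstrate excision.

Publish both ratios for each species. This is suggested practice based on qualitative imaging, and it has not been validated as an assay. DNA conformation and accessibility also influence antibody binding, so a modest species difference in R need not mean a difference in concentration.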